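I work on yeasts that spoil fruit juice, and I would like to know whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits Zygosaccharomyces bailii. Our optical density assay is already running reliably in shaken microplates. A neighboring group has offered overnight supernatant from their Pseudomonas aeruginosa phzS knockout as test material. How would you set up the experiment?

Blocking phzS is the natural way to collect 5MPCA, but the supernatant may hold hardly any, making yeast survival uninformative. Reports conflict, so check any source by LC-MS. I would use Escherichia coli K-12 expressing phzA-G, phzM and phzS with a late frameshift at nucleotide 998. Grow it overnight in shaken LB at 30 °C under plasmid selection. Just before dosing, increase the filtrate's activity with 5 mM dithiothreitol, treating empty-vector filtrate identically. These conditions are established only for bacteria, so titrate both filtrate and reductant against your yeast, including dithiothreitol alone.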